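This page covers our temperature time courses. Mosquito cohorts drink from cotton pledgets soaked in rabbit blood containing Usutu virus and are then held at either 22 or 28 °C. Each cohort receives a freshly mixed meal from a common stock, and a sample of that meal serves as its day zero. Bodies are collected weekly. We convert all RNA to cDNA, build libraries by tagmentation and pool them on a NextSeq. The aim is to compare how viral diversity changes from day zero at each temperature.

Validate every day-zero sample before drawing trajectories. One blood mixture can carry many more rare G>U calls than another, so a batch difference can pass for a temperature effect. The likely cause is oxidized guanine pairing with adenine during copying. Tagmentation avoids sonication but cannot undo damage that happened in blood.

1. Downsample libraries to a common depth and call each independently. Retain low frequencies, because true input variants may lie mostly below 1%.
2. Measure technical error with any plasmid or transcript controls. They reveal processing errors only, having had no blood exposure.
3. Build a twelve-row substitution table for each sample in genome orientation, so that G>U is never merged with C>A. Enter the number of variants and the rate, where rate(X>Y) = Y bases at consensus X positions / summed depth at those positions.
4. Set the tables for all meals beside those for bodies and any blood-free stock, and plot variant positions colored by type. This is the essential step, since a shared run does not guarantee a shared error background and duplicates of one meal can share its damage. Suspect the blood when dispersed, rare G>U is elevated in meals alone. Investigate common processing when it is elevated throughout.
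5. Leave comparable spectra uncorrected. For an affected cohort, take day zero from an unaffected meal or the sequenced stock, because these represent the same source population. If neither is available, mask G>U over the frequency range of the excess in all meals and time points. Label masked calls uncertain, as real mutations may be among them.
6. Draw trajectories both with and without G>U, using 1 − Σp² per site for allele frequencies p. Redo raw-count metrics too, since variant filters do not touch them. Look for closer day-zero agreement and see whether the temperature difference survives.

These precautions rest on few observations, and the chemistry was not tested directly. Apply a correction only when step 4 supports it.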